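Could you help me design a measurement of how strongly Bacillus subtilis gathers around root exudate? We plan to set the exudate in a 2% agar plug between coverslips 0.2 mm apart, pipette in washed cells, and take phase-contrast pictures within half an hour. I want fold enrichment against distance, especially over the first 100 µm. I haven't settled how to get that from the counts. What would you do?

Enrichment needs a reference, and yours must hold right beside a solid that is in place before the suspension arrives. Filling a chamber doesn't necessarily replace the liquid lying against such a solid. Anything cell-sized that merely drifts can take hours to enter that liquid, whereas a swimmer takes seconds.

If you chose killed or flagellum-free Bacillus as the reference, it might therefore be scarce just where you care most, and you would credit the exudate with enrichment that swimming alone produced. Non-swimming E. coli can leave a nearly empty band around agarose, probably for this reason. The evidence is narrow, so for Bacillus and agar it is a suspicion. To check, load non-swimmers around a buffer-only plug. A loading gap should be there at once, exclude cell-sized beads too, and admit swimmers.

Whatever you find, build the baseline from cells that swim but have nothing to respond to. Use your own strain around buffer-only plugs, since exudate is a mixture and a single receptor mutant may still sense it. Image both conditions at the same time, say 20 minutes after loading, on opposite sides of about four plugs each. Count in strips no wider than 10 µm, starting at the agar itself. Scale each profile to its far plateau, then divide the exudate profile by the buffer profile.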